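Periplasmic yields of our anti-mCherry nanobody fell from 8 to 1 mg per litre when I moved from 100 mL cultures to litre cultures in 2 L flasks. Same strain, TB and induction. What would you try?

My best bet is oxygen limitation, because a litre of TB in a 2 L flask aerates poorly. I would split it into 250 to 400 mL portions in 2 L baffled flasks, shaking at 200 to 250 rpm with breathable closures.

Run a 100 mL culture alongside, record final OD and pH, and extract equal amounts of cells from each at small scale. Compare whole cells, periplasmic extract and medium by gel or anti-tag blot.

- Low final OD, acidic medium or less nanobody per cell points to aeration, so reduce the fill further.
- Equal recovery in the small extracts at similar culture densities points to your bulk extraction. Scale the sucrose buffer and shock volumes to pellet weight, resuspend completely and extract twice.
- Nanobody in the medium indicates leakage. Harvest earlier, induce at 20 to 25 °C or purify it from the medium.

Also check the flow-through if you use nickel resin, since a larger extract brings more EDTA. Dialysing first or adding magnesium chloride in excess of the EDTA protects the column.

If you need protein quickly, ten of your proven 100 mL cultures should give about 8 mg.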